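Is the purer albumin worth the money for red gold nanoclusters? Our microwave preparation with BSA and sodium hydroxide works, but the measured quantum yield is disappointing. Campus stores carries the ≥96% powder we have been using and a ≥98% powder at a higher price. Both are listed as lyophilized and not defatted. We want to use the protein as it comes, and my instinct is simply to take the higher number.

Neither powder has been defatted, and that settles it in favor of your instinct. Buy the ≥98% product.

A premium albumin deserves a second look when its processing also strips out the bound fatty acids. Those contribute a little to cluster brightness, so losing them gives back part of the benefit of cleaner protein. Both of your options retain them, which leaves an ordinary choice about purity. That is the more influential property anyway, possibly because stray proteins compete for the gold.

Keep your recipe unchanged and substitute the new powder at the same concentration. An improvement of a third or more is plausible, though there is little evidence on how well that carries between suppliers. To find out for your lot, make clusters from both powders on one afternoon and store them together in the refrigerator. About four days later, dilute them, excite at 280 nm, and divide each integrated red emission by its absorbance at 280 nm. In the same solvent, the ratio of those values gives your relative gain in quantum yield.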